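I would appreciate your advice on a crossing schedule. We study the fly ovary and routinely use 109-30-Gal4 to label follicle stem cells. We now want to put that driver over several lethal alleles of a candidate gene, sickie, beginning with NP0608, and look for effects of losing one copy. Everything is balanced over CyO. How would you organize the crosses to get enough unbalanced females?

Your candidate gene is the one your driver is inserted in. The 109-30-Gal4 chromosome is itself mutant for *sickie* (*sick*) and fails to complement sick^NP0608. That cross impairs both copies, so expect about zero straight-winged adults where you would normally get one third.

I would organize the work as follows.

1. Drop the large NP0608 cross. Rare survivors are possible, but you cannot plan dissections around them.
2. Test the other alleles on a small scale, since the evidence covers only NP0608. If none of n adults has straight wings, the approximate 95% upper limit on their frequency is 3/n.
3. Where a fraction f survives, allow 2N/(Af) vials for N females at A adults per vial. Interpret those females as carrying two *sick* alleles.
4. To examine loss of one copy, cross each allele to wild type and stain the ovaries.
5. For stronger depletion, drive *sick* RNAi with 109-30-Gal4 under temperature-sensitive Gal80. Give the controls the same driver so that both groups share its insertion.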